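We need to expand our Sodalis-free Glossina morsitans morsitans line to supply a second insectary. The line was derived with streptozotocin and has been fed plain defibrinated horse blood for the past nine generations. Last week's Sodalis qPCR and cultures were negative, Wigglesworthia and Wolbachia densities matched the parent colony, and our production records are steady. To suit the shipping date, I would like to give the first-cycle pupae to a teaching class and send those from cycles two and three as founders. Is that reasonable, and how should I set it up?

Yes, you can take the founders from those later cycles. Giving away first-cycle pupae is dangerous when the mothers themselves are drinking streptozotocin at 2.5–20 µg/ml. Their ovaries atrophy despite normal Wigglesworthia, and the first larva is also the last. Your line has had plain blood for nine generations, so these mothers have never met the drug, and their steady production gives you a sound basis for an ordinary expansion.

1. Ask the receiving insectary how many adult females it needs. Allow for about half the pupae being male, and for your usual emergence and shipping losses.
2. From your records, add together the pupae produced in cycles two and three per starting female. Divide the required number of pupae by that yield to find how many mothers to cage, and add a modest reserve.
3. Set up newly emerged females, feed them unmedicated blood about every 48 hours, and mate them at three to four days old. Use males from the same line.
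4. Keep their cages, membranes and feeding trays apart from those of the parent colony, to limit the chance of bringing Sodalis back.
5. Collect and date the pupae. Hand the first batch to the class, and reserve the second and third for shipment, making sure that your own stock has enough replacements.
6. Log deaths and larvae per surviving female as you normally would, so that any husbandry problem shows up before the shipping date.
7. Maintain the fortnightly Sodalis checks by qPCR and culture, with parent-colony flies as positive controls. Send the latest results with the pupae, including Wigglesworthia and Wolbachia copies per host genome.

Ask the recipients to test a sample after emergence and again in the first generation bred on site. You have no need to resume treatment or run a dose pilot.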